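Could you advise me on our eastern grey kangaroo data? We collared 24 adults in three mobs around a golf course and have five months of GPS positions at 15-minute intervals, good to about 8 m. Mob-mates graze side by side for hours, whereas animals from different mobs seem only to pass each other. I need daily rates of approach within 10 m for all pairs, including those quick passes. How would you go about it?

Start by calculating every pair's daily rate from the raw fixes, and keep that table. Then fit each kangaroo a continuous-time movement model, predict on the same one-minute grid, and count the quarter hours per day containing any approach within 10 m.

That should reveal quick passes, but your side-by-side grazers may come out with lower rates than before. Each track is smoothed alone and can slide several metres off its fixes. Accepting any close minute is no guarantee, as adjacent predictions slide together. For regular companions, the erased contacts can outnumber the recovered ones.

So match the two tables pair by pair. Count appearances, disappearances, rises and falls, keeping same-mob and different-mob pairs apart. Wherever fixes showed contact, see what distance the models give. Use the predictions for rare links and their locations, and present raw rates too wherever mob-mates lose contacts.

Finally, vary the fits and try 5 and 15 m. I cannot vouch for accuracy in cohesive mobs, so thin some detailed or simulated group tracks to 15 minutes and see what gets missed or invented.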